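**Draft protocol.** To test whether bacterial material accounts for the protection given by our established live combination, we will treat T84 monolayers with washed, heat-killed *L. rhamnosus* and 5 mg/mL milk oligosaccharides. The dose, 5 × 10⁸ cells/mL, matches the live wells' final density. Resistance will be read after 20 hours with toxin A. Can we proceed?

**Comments.** So many bacteria in an overnight assay would usually raise a concern, since heavily seeded cultures can grow equally dense with or without a supplement. That probably helps explain why live synergy peaks near 10⁵ cfu/mL and vanishes above 10⁷, and why live inocula need titrating under challenge.

Catching up requires multiplication, however, and these cells are dead. Matching the final density suits your question, so proceed as written.

1. Apply the killed preparation and oligosaccharides directly to the monolayers.
2. Run the established live combination and toxin-only wells alongside.
3. Add toxin two hours after treatment.
4. Compare final resistance as a fraction of baseline.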